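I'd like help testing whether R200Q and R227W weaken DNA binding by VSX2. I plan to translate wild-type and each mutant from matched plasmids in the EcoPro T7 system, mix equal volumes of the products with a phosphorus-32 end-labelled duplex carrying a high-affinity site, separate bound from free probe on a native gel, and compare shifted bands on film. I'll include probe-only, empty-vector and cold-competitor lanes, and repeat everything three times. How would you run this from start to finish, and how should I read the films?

A shifted band reflects both affinity and the amount of active protein, so equal volumes are informative only if yields are similar. Single substitutions in matched plasmids seldom change yield enough to erase a shift, but a twofold difference could mimic a modest defect. Blotting the soluble products for VSX2 or a shared tag settles this.

EcoPro is an E. coli extract, so its nucleases, phosphatases and DNA-binding proteins could also degrade, unlabel or shift the probe. Short, cold incubations with EDTA and carrier DNA should keep this minor, and the empty-vector lane would reveal it. A further concern is saturation, since excess protein or overexposed film can make a weakened mutant resemble wild type. Titration and several exposures address that.

To run the experiment, sequence the plasmids, confirming a T7 promoter and bacterial ribosome-binding site. Translate them in parallel, clarify, blot and match VSX2 levels using empty-vector extract. Label the duplex with T4 polynucleotide kinase and remove free ATP. As starting conditions, incubate a protein dilution series with roughly 0.1 nM probe for 30 minutes on ice in 20 mM HEPES pH 7.5, 50 mM KCl, 1 mM EDTA, 1 mM DTT, 5% glycerol and 0.5 µg poly(dI-dC). Add 100-fold cold competitor before the probe where required, ideally with a mutated-site competitor alongside. Run a cold 5–6% native gel in 0.5× TBE, dry it and expose.

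On the films, the VSX2 complex is the band absent from empty vector and removed by specific competitor. Compare bound fractions at unsaturated exposures. R200Q removes a conserved DNA-contacting homeodomain arginine and should give little or no shift. R227W lies in the adjacent CVC domain and will more likely give a reduced but detectable shift. At matched protein levels, these results would support weakened binding, although they would not supply dissociation constants.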